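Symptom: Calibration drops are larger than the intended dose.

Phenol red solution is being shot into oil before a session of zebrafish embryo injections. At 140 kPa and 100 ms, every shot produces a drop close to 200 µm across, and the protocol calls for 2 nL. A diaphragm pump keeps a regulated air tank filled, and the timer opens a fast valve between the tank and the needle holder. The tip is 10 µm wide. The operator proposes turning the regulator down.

Lower the regulator pressure as proposed, and measure the drops again.

Reducing pressure can be counterproductive when the timer starts the pump motor itself. In that arrangement, much of a brief pulse is probably spent building enough pressure to push the meniscus out, so a weak drive fires reliably only with long pulses and larger drops. Here the timer opens a valve on a tank that is already pressurized. Motor start-up plays no part in the shot, and ordinary calibration applies.

1. Work out the reduction. With V = πd³/6, a diameter of 200 µm corresponds to about 4.2 nL. A 2 nL drop is about 156 µm across, so you need roughly half the present volume.
2. Leave the time at 100 ms and try about 80 kPa. Let the regulator settle and discard the first few shots.
3. Fire five or more separate drops into oil and photograph them beside a stage micrometer. Calculate each volume, then the mean and standard deviation.
4. Adjust the pressure in small steps until the mean is near the target. Stay comfortably above the capillary threshold, 2γ/R, where γ is interfacial tension and R is meniscus radius. For 0.05 N/m and 5 µm, this is 20 kPa.
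5. Make the final correction with pulse length. Measure drops at a few durations on either side of 100 ms, fit volume against duration with an intercept, and read off the time for 2 nL.
6. Confirm the chosen setting with fresh drops, checking that every shot fires and that the scatter meets the protocol's tolerance.

Repeat the calibration whenever the needle or solution changes. An embryo may resist flow differently from oil, so also check that dye enters consistently during the first injections.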